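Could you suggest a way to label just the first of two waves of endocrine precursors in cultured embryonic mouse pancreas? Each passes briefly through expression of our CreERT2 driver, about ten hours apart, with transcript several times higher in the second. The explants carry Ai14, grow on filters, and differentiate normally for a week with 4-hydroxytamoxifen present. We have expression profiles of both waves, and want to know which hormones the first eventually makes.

You needn't fear that the drug will disturb differentiation, given how your explants grow in it.

The awkward part is that the cells you want have less of the switch, and those you don't follow close behind. Induction tends to have a sharp beginning and a long tail, and even the tail may suffice for cells with plenty of switch.

An early pulse could thus miss much of your first wave and catch the second, giving you the wrong hormone list. That's only a suspicion in explants, which you can wash. In embryos, however, early induction of T-CreERT2 labels late mesoderm roughly three times as well as early, probably because the driver strengthens.

So choose cells by what they express, and don't trust drug removal to offset a stronger driver. Search your profiles for a first-wave gene absent from the second, with an available CreERT2 line. Accept low coverage, and check exclusion once the later cells have differentiated. If no such line exists, keep yours and compare the waves' nuclear Cre by staining side by side. Then induce matched explants at four-hour intervals and score the labelled fraction for each hormone. First-wave products should be the ones that lose label earliest.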